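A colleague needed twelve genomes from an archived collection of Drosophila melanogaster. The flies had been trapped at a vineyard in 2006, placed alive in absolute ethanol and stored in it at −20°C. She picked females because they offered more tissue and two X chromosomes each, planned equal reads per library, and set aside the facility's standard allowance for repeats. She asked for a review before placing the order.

The choice of females is sound. It would deserve a second look if these were flies left to air-dry on pins a century or two ago. In that material, the condition of the DNA appears to outweigh the amount of tissue. A male of only 1 mg can give a good genome, and weak libraries tend to be concentrated among the heavier females, perhaps because they stay moist and decompose for longer. One would then favor males or hold most of the reserve for females. Even there, reports are mixed, and a shallow run comparing the sexes is the way to find out.

Her flies went straight into absolute ethanol while alive and were kept cold. There was no period of slow drying in air during which a larger body could fare worse. She therefore has no reason to give up the extra tissue or the second X chromosome, or to enlarge her reserve. She should place the order as written and apply the usual library quality checks.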